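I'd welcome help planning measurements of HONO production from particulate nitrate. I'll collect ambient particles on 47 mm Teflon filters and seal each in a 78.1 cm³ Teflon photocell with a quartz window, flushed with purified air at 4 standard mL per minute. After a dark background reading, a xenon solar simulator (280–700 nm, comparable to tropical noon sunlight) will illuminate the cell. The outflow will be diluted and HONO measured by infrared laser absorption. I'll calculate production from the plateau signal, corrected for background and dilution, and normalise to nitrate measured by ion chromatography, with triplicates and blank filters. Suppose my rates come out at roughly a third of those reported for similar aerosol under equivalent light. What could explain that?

Let's start with how long HONO stays under the lamp. Dividing 78.1 cm³ by 4 mL per minute gives about 20 minutes. HONO absorbs at 300–400 nm, and in tropical noon light its photolysis frequency is roughly 0.0018 per second, a lifetime of nine minutes.

To explain the gap, we need to lose two thirds. In a well-mixed cell, the surviving fraction is 1/(1 + Jτ), where J is that frequency and τ is residence time. With Jτ near 2.1, we keep about 0.32, or roughly 0.4 in plug flow. Dark readings and blanks cannot correct this, and equivalent light doesn't make it cancel against measurements from faster-flushed cells.

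We might also lose HONO to walls, but reversible sticking on Teflon mainly delays the plateau. Dry purified air could alter production, so we should match humidity, although we need no such difference to explain this shortfall.

The likeliest explanation is that our lamp destroys about two thirds of the HONO before it exits. We should raise the flow to around 200 mL per minute, cutting the loss to roughly 4%, and reduce downstream dilution accordingly. Apparent rates should nearly triple. Passing known HONO through the cell, lit and dark, will give us the remaining correction.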